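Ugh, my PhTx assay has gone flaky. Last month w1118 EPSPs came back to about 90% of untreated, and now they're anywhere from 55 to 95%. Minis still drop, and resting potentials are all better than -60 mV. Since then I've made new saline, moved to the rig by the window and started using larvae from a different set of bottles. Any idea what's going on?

My first suspect is the new saline, particularly its calcium or pH. Release depends so steeply on calcium that small differences between aliquots or days can shift your percentage, and HL3 turns alkaline as it loses carbon dioxide. The minis and resting potentials argue against dead toxin or badly damaged muscles. Remake it with a 1 M calcium chloride standard, since the solid absorbs water, check which magnesium chloride hydrate you used, and set the pH to 7.2 daily.

Next is temperature at the window, especially if the bad preps cluster by time of day. Measure the bath during incubation and recording, close the blind and aim for a steady 20 to 22 °C.

Third is the bottles, since crowding and mixed ages add scatter. Use wandering third instars from uncrowded cultures at 25 °C, and return to your original w1118 stock if these came from another copy.

Also check whether your dissection changed with the move, because stretching the body wall during incubation can prevent compensation even though minis drop. Make the dorsal cut with the larva loosely pinned and the CNS intact, give it ten minutes in your usual PhTx (typically 10 to 20 µM), and only then pin it out.

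To separate these, start with your existing data. If untreated EPSPs have shifted since last month, suspect saline or temperature, and if only treated preps scatter, suspect the incubation. Calculate quantal content too, since a low EPSP with unusually small minis may still be compensating.

Then spend a day at the window rig alternating your current saline with a labmate's working batch, using one bottle and three or four treated and untreated larvae per saline. If both are flaky, take the borrowed saline to the old rig, and change the larvae last. If that fails too, have someone else dissect alongside you. I'd hold off on experimental genotypes until w1118 is back near 90% on two separate days.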